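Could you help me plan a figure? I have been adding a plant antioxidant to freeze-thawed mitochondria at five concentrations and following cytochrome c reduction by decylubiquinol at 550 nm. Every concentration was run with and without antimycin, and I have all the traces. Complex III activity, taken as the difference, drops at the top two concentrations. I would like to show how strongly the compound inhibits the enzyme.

First find out which measurement moved. An antioxidant can pass electrons to cytochrome c outside complex III, and may do so faster once antimycin stops the enzyme competing for substrate. Even your matched blanks could therefore subtract too much.

Draw three curves against concentration in identical absolute units: the total rate, the antimycin-insensitive rate, and total minus insensitive. Compare each with its own preparation's vehicle, using confidence intervals. If the total drops over a stable background, inhibition is supported. If only the background climbs, report probable nonspecific electron transfer, with inhibition unproven.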